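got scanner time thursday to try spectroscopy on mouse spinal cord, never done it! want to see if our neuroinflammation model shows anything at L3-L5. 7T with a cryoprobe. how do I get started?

Aim for one good spectrum from a healthy mouse on Thursday, then try a model animal if time allows. First settle whether you mean cord segments or vertebrae: segments L3-L5 lie around vertebrae T12-L1, while vertebrae L3-L5 contain mostly nerve roots.

1. Ask the facility beforehand whether the cryoprobe can sit over the back, since many are shaped for heads, and test the sequence on a phantom.
2. Secure the spine close to the coil. Use about 1.5% isoflurane, hold her at 37 °C and gate on respiration.
3. Take sagittal and axial T2 images, using the last rib as a landmark. Place a voxel of about 1.2 × 1.5 × 3 mm inside the cord, centred consistently on grey matter and avoiding bone and fat.
4. Calibrate power and shim locally, aiming for water below about 25 Hz. Shimming is the hard part, so allow half an hour.
5. Run PRESS with TE 15 to 20 ms, TR about 2.5 s, VAPOR water suppression, outer volume suppression and 512 to 768 averages. Save averages separately so you can reject motion.
6. Collect unsuppressed water and repeat the scout.

Fit with LCModel or similar, looking for higher choline, lower NAA and a larger 3.56 ppm peak. Include both glycine and myo-inositol in the basis set, because glycine appears to dominate that peak in mouse lumbar grey matter. Attribute a rise to myo-inositol only if its other resonances, such as 4.06 ppm, rise too, and use staining to establish gliosis.

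If the shim stays poor, shorten or shift the voxel. If the cryoprobe won't fit, use a small conventional surface coil and more averages.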